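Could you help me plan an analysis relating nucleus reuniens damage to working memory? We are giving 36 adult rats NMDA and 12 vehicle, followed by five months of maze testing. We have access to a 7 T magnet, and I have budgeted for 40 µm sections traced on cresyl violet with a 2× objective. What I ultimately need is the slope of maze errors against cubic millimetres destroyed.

Your slope depends on those volumes, so change the stain first. Cresyl violet labels glia as well as neurons, obscuring the border. Low-power tracing captures about half the lesion, and less after months, probably because gliosis recedes. That would distort your errors per cubic millimetre. Early imaging will also spare you from training failures.

1. Scan one hour after infusion, when the bright region is clear and largest. Use T2-weighted turbo-RARE with TR 2000 ms, effective TE 48 ms, 0.08 mm pixels and 0.3 mm slices.
2. Confirm the needle tip's position, outline the brightness and multiply summed area by slice spacing. Vehicle leaves only a trace, and a similar NMDA scan suggests failure.
3. Set a cutoff by comparing pilot scans, including vehicle controls, with histology. Apply it before maze training. Keep bright volumes out of the regression, since they average about five times the final lesion and the ratio varies too much to correct.
4. After testing, block free-floating 40 µm sections. Incubate in mouse anti-NeuN at 1:2000 for 18 hours at room temperature, then biotinylated secondary at 1:500 for one hour, avidin-biotin peroxidase and diaminobenzidine.
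5. From a random start, trace the neuron-free zone, including gliosis, on every fourth section. Multiply summed area by 0.16 mm. Sample more densely if the Gundersen-Jensen coefficient of error exceeds 7%.
6. Where tissue has collapsed, also compare spared volume with that of shams.
7. Regress maze errors on NeuN volume and report the slope with its confidence interval.

The evidence is narrow and other labs report mixed results, so confirm your cutoff in fresh animals. Signal may emerge later with a different scanner, dose or target. Compare both stains on a few brains too, measuring an undamaged structure with each to rule out unequal shrinkage.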